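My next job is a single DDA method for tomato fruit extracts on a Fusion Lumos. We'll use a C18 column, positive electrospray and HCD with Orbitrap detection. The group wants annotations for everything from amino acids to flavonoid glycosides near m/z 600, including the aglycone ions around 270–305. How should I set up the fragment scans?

I'm asking one scan to hold both tiny fragments and large ones. Ion optics don't necessarily carry all masses equally well at once, so accommodating the lightest can leave the heaviest underrepresented.

On the original Fusion, HCD fragments above roughly five times the first mass can be faint, probably for that reason. The Q Exactive habit of starting at 50 then harms spectra of precursors over about 250. If the Lumos behaves similarly, my aglycone ions would fade and I'd miss the sugar losses. That's only a suspicion, since this is a newer instrument and experience differs even among Fusion labs.

I'll draft the method at 85, which should reach about 425, and test it with proline, chlorogenic acid and rutin. Each gets first masses of 50, 70, 85 and 100 at identical collision energy and fill settings. The number to watch is the absolute intensity of rutin's 303 fragment. If it and the other heavy ions are just as strong at 50, I can use 50 throughout. If they climb, I'll keep the lowest start that restores them, and validate an extra scan from 50 for precursors below 250.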